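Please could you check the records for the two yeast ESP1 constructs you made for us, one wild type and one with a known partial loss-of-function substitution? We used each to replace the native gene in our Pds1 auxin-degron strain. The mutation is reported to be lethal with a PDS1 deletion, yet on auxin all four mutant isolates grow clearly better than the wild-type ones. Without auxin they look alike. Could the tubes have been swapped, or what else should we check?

Probably not, since a weak ESP1 allele can do exactly this. Pds1 both inhibits separase and helps it enter the nucleus and become active, so deleting it can kill a weak mutant. A degron leaves some Pds1, probably enough to activate separase but not to restrain it, so lowering activity can improve growth. That may not hold for every allele or degron, and I can't check the records here, so:

1. Spot the degron parent carrying centromeric wild-type ESP1 or empty vector, with and without auxin at 25°C. If extra ESP1 worsens growth on auxin, excess activity is the problem and your result fits. If it rescues, this explanation doesn't apply, and no change leaves it open.
2. Check TIR1 and blot for Pds1 before and after an hour of auxin. The mutants may share a parent that no longer degrades it, in which case remake them from a verified colony.
3. Spot both sets beside the untransformed degron parent, which true wild-type replacements should match.

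If doubt remains, sequence across the substitution in both tubes and both sets of isolates, and backcross to test whether the improved growth follows the allele.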